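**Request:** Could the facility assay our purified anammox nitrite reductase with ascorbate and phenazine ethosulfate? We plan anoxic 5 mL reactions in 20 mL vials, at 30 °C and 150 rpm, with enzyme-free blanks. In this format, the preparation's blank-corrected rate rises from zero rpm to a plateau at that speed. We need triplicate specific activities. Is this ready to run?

**Reply:** Agitating a reaction that releases gas is often justified by theory alone, which can overlook whatever else agitation does. Dilute, shallow Kuenenia assays are an example. Although extra headspace helps them, shaking lowers their activity for unknown reasons, so they are best left standing.

For that to make your figures too low, your enzyme would have to run slower at 150 rpm than at rest. Your speed dependence includes rest, accounts for the blanks, and applies to this preparation at this depth. That is the direct comparison needed to justify shaking, and it favours your setting. We will run the triplicates at 150 rpm as written.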